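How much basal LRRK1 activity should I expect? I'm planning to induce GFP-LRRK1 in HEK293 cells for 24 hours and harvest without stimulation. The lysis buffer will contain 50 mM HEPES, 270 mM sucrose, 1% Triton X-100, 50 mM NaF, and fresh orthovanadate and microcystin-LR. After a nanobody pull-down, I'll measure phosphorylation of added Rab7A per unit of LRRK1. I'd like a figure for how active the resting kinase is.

Best answer: Most people would ask about dephosphorylation during harvest, but your inhibitor mixture already covers that.

Consider instead that you want to describe an enzyme's state in the cell from its performance after extraction. That works only so far as the extraction preserves the state. Dividing by the amount of protein can't repair a loss, because molecules that have stopped working remain in the denominator.

For LRRK1, 1% Triton causes this sort of loss. Expect a good kinase band and a weak phospho-Rab7A band, which you could easily read as showing that the resting enzyme is almost off. It has been suggested that Triton breaks up an active multimer, but this is unproven, and there is too little evidence to offer you a correction factor.

Make the buffer with 0.3% CHAPS instead, and wash the beads without Triton. You should recover about as much LRRK1, with activity closer to that of recombinant protein. The same goes for 1% digitonin. To learn the size of the effect in your line, lyse matched dishes in Triton and CHAPS, and assay them alongside recombinant LRRK1 and a kinase-inactive control for 30 minutes at 30 °C. Don't pick the winner from Rab7A bands in the input lysates, since CHAPS releases only about half as much. Judge by the bead reactions, using (phospho-Rab7A / total Rab7A) / LRRK1 signal, and take your basal figure from the CHAPS samples.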